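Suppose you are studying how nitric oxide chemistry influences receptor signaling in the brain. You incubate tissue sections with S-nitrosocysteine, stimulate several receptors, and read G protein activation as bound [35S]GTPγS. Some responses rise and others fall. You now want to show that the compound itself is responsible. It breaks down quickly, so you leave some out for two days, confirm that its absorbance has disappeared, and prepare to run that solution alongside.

Ask yourselves what the spectrophotometer has told you. It says that the S-NO group is gone, and it is silent about the activity of what remains. Fresh S-nitrosocysteine is selective, strengthening muscarinic responses while weakening P2Y12 and lysophosphatidic acid responses. After two days in light and air, it can shut down receptor-stimulated binding almost entirely. An enhancement becomes an inhibition, and the differences between receptors vanish.

Decomposition products are the likely cause, although the culprit is unidentified. The evidence is narrow, so we cannot say how soon this develops or whether other donors do it.

You must therefore make the old solution earn its place. Run it as its own treatment beside untreated and pH-matched vehicle sections, subtracting each group's own basal binding. Include adenosine A1, which fresh donor largely spares. If every response collapses, reject that control.

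Then get your specificity elsewhere. Add 1 mM dithiothreitol during labeling and look for reversal, and repeat with a second fresh S-nitrosothiol. Success supports S-nitrosylation, though S-thiolation remains possible.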